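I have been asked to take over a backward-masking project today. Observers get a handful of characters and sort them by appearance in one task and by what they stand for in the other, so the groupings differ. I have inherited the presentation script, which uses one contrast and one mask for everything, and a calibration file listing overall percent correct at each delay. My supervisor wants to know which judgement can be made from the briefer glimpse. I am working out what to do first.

That file cannot tell me whether some characters vanish more often than others. If those fall in one appearance group but both meaning groups, observers could turn seeing nothing into correct appearance answers, and I would mistake that for speed. So I need a present/absent pilot, half of it blanks. I will work out d′, z(hits) minus z(false alarms), for every observer and character at middling delays. Then I will adjust each character's contrast and retest until detection is similar, and only then compare the tasks, using those contrasts in both.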